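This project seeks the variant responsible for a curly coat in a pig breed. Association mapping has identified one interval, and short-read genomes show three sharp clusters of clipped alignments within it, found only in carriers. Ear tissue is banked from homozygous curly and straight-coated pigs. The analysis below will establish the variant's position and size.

We will sequence across every cluster separately, using long-range PCR and long reads in both homozygous groups, allowing for oversized products. Simply connecting clusters could exaggerate the variant, because reads from DNA missing in the reference can collect on a short repeat at an intact site. Sites matching the reference in curly pigs will be considered probably intact. We will then add the recovered allele to the reference and remap all animals, accepting it as the full explanation only if all three clusters disappear. Any remaining will be investigated as misassembly or additional variation.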